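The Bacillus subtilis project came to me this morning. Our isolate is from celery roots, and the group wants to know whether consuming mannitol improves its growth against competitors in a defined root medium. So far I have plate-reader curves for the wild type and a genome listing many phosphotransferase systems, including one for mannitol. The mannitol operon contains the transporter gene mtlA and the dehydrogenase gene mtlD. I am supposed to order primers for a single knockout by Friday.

What I need is a strain that cannot profit from mannitol. Removing mtlA closes one entrance, but with so many related transporters, another might let enough through to shrink the difference I am measuring. I don't know that this isolate has such a route. Still, blocking mannitol-1-phosphate dehydrogenase should work whichever transporter supplies its substrate. I will search for possible replacement enzymes and, finding none, delete mtlD in frame.

My first test will be washed cells on mannitol alone for three days, next to wild-type and no-carbon tubes. Glucose growth should be normal, and putting mtlD back should restore mannitol growth.

The price is that imported mannitol phosphate may build up and make the wild type look unfairly good. I will therefore integrate each strain's broth curves and take the ratio of plus-mannitol to minus-mannitol areas. If the mutant falls below one by more than replicate noise, I will look for a gentler concentration that still benefits the wild type. Then I can compete them with and without mannitol, reporting any unresolved sensitivity as part of the effect.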